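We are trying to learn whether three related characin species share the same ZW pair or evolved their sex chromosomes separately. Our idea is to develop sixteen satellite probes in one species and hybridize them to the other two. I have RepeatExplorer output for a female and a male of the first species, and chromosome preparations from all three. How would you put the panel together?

The customary choice is the sixteen highest female/male ratios, but that discards many landmarks your comparison needs. Satellites shared by Z and W can occupy different arms in equal amounts, and autosomal copies can conceal a sizable W block. Even an extreme ratio with a huge absolute excess may trace to one fish's autosomes, leaving you comparing the wrong pair.

Commit eight or more probes independently of sex bias. Prioritize known characin sex-chromosome satellites, then supercluster partners of ribosomal DNA. Add your most abundant tandem families and several near 0.1–0.25% of the genome.

Allow up to eight for families with normalized ratios of 2 or more, below 0.75, or without male reads. Proceed from abundant to rare in each direction, retaining strongly female-biased families even under 0.02%, since they may mark W alone. Evidence for these guides is thin.

Validate in several fish per sex, including those sequenced, and orient the arms with two-color FISH. Then compare consistent patterns across species. Satellites change quickly, so missing signals alone cannot establish separate origins.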